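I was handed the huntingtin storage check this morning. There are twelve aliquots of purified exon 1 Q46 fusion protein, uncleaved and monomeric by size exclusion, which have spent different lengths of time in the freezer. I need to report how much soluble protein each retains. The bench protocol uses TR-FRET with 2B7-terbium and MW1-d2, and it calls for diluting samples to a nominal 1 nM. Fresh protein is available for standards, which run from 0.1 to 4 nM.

Is 1 nM enough? It would not be if I were measuring aggregates with MW8 as donor and acceptor. That assay needs more than roughly 40 nM monomer equivalents, possibly because few epitopes are accessible and two antibodies must bind close together. Diluting it to avoid antigen excess can leave nothing above background.

But my analyte is soluble protein, and 2B7 and MW1 recognize separate sites on the same molecule. The aggregate limit tells me nothing about this assay. Going up to several hundred nanomolar would put me far beyond my standards and could cause a real hook effect.

So I will follow the bench protocol. I will dilute each aliquot to a nominal 1 nM, keep the specified antibody amounts, and run blanks and fresh standards on the same plate. I will interpolate the 665/615 ratios and multiply by the dilution factor. As usual, a second, twofold dilution should give the same corrected answer. Then I can report each aliquot as a percentage of its original concentration.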